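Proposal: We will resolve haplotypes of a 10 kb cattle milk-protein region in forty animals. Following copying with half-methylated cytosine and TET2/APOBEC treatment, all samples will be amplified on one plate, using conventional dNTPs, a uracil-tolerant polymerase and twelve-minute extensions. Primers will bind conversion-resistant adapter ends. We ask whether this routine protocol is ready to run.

Review: Random conversion might be expected to spoil primer binding, but your protected ends dispose of that. The weak point lies between the primers, where a long stretch of greatly altered sequence must be copied in full. Templates of that kind can defeat conventional amplification, for reasons not yet understood.

Since all forty samples share this property, the whole plate could come out blank, and good DNA might be needlessly re-extracted.

I would approve a pilot first. In converted human DNA of this length, amplification can be rescued by supplying 5-methyl-dCTP during the second PCR too, and not just during pattern formation. That rests on one locus, so cattle DNA and your enzyme need their own check. Confirm that the polymerase accepts the analogue, then amplify two samples both as proposed and with the dCTP replaced by 100 µM dCTP plus 100 µM 5-methyl-dCTP. Commit the plate to whichever gives enough 10 kb product in fewer cycles.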